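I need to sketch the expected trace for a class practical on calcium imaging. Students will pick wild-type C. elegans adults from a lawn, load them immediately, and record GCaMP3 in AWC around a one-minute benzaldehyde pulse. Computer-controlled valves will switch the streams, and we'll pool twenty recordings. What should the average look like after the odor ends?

Beginners' erratic timing could smear the peak, but the automatic valves take care of that.

I'm less sure about borrowing a familiar result without borrowing its preparation, since an organism's recent surroundings keep acting after it leaves them. A Bordetella mutant with one respiratory oxidase won't grow in defined broth when taken from blood agar, yet does after passage on that broth's solid version. Nobody knows why.

The familiar AWC peak comes from food-deprived worms, and ours would skip that intermediate plate. Even a scaled-down peak could mislead students into thinking they had failed.

I'll draw a roughly flat line, with ΔF/F₀ near zero, because recent feeding can remove essentially the whole response. Other laboratories' experience is mixed, so I'll rehearse with ten fed worms and ten each at 15, 30, 60 and 120 minutes off food, plus buffer-only controls. If only deprived worms respond, the handout will specify the shortest fast that works consistently.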